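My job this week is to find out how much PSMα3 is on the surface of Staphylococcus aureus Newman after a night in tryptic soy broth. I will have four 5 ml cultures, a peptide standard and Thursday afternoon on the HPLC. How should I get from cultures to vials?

My habit would be lysostaphin and then 2% CHAPS, but in these cultures that recovers less PSMα3 than washing whole cells, despite freeing more proteins. Calling it a total would be wrong. Adsorption and proteolysis are both only candidate explanations, and I needn't choose between them to proceed.

I'll keep each pellet intact, vortex it for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spin for 5 minutes at 20,400g. Then I'll prepare the supernatants for HPLC, read them against the standard and report extractable surface PSMα3.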